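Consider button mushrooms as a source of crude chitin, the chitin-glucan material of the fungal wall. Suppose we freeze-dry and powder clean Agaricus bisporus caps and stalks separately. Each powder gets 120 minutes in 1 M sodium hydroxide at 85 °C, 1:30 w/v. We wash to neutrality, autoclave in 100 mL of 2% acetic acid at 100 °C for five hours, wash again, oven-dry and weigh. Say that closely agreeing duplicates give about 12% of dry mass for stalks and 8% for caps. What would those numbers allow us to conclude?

We could conclude that these stalks yield about one and a half times as much crude chitin-glucan as the caps, roughly 120 versus 80 mg per gram of dry powder. Both received the same treatment, and the gap is well beyond the disagreement between duplicates.

We might wonder whether surviving minerals inflate the weights. Mushroom ash is roughly a tenth of dry mass, but it comes mostly from soluble potassium salts and phosphates, which our extractions and washes remove. Clean mushrooms have no calcified shell, and their poorly soluble minerals amount to roughly tenths of a percent of dry mass at most. That is far too little to explain our four-point difference.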